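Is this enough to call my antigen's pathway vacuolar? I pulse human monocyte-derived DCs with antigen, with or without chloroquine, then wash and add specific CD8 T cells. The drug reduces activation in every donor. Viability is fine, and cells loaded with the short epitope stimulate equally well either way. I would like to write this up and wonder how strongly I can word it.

For now, you can say that the response is chloroquine-sensitive and that you cannot distinguish impaired processing from reduced MHC-I availability.

Chloroquine at 25 µM for three hours can lower surface HLA-A2 on these cells without disturbing the short-epitope control. Excess peptide probably saturates the T cells anyway, whereas the trickle from processed antigen does not. That could happen in every donor, so reproducibility doesn't settle it. The evidence is slim, and the loss might explain little or all of your inhibition.

Stain your restricting allele after each drug, using the assay's dose, timing and activation state. Subtract background and divide drug by vehicle within each donor. Also dilute the epitope until it stimulates as weakly as your antigen, then retest chloroquine. If both checks show no loss, this confound is unlikely.

Before naming a pathway, try epoxomicin, MG132 and a cathepsin S inhibitor with the same checks. Run everything with and without 100 ng/ml LPS given together with antigen. TLR4 signalling can make the same antigen's presentation proteasome-dependent, so each condition needs its own conclusion.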